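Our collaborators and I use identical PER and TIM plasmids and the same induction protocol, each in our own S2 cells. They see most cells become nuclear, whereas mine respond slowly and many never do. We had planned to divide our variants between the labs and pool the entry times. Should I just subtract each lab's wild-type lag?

Subtraction cannot recover differences that a transport bottleneck has hidden. Your subline may be low in importin α1, which TIM needs to bring PER inside. That explanation rests on sparse evidence, so have both labs run wild-type time courses with constitutive, full-length importin α1 and with empty vector.

Wherever importin makes entry earlier or more complete, capacity is limiting. Compare all variants within one subline, using matched supplemented and unsupplemented wells if it is limited. Check pacemaker neurons before calling any lag clock timing, because fly period seems unaffected by extra importin.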